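A hurried analyst rejects a deletion in a single cell's genome because one sequencing read from the affected chromosome looks normal. But alignment errors produce such reads even for real deletions, so demanding unanimity sacrifices many of them.

A genome modeller likewise dismisses rare contacts between chromosomes as noise. Collectively, those contacts determine where chromosomes sit, and the model misplaces them once the contacts are gone. Each worker has defined a real signal too narrowly.

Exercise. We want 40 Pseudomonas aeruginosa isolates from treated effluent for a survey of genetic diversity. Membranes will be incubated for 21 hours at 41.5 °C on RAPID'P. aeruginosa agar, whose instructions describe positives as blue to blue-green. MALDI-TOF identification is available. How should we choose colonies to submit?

Solution. The printed description invites another narrow definition, which would exclude every true case that looks different. Brown-tinged colonies correspond to the imperfect deletions and rare contacts. In effluent they include most P. aeruginosa, whereas purely blue or green colonies are mostly other organisms. Picking by the instructions would yield a small, possibly unrepresentative collection.

Choose broadly, then confirm cheaply. Pick about 60 blue, green, brown or mixed colonies. Restreak directly on the same agar, eight per plate at most, and repeat the incubation. Plan provisionally on a quarter failing, with almost all true isolates surviving. Submit those that regrow in these shades, expecting about 40 to be confirmed.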